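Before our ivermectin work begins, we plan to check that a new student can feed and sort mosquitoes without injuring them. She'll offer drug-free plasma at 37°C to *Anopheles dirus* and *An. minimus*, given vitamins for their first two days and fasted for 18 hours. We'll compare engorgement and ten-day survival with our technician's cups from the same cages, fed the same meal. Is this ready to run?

A stand-in meal is worth a pause, because it can seem normal in untreated animals and yet change their response to a drug. With ivermectin, plasma kills fewer *An. dirus* and more *An. minimus* than whole blood does, for reasons still unknown. Diet can interfere too, which is why vitamins stop at 48 hours: prolonged use inflates the *An. dirus* LC50.

Both distortions need a drug response to act on, and your meals contain no drug. Feeding rates and untreated survival are all you are measuring, and those are similar on plasma and blood. Go ahead with plasma, and keep the engorged females on 10% sucrose as usual.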